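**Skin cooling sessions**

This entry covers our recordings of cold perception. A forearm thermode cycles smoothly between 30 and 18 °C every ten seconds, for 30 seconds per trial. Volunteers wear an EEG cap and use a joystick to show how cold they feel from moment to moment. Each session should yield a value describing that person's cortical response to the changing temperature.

1. Repeat the stimuli without the joystick. Rating can introduce harmonics while largely sparing the fundamental, so the conventional harmonic sum may count task activity as sensation.
2. Keep the high-pass cutoff at or below 0.02 Hz to preserve the slow signal.
3. Remove short evoked responses in all runs, because their recurrence can fake an oscillation. For sound, they may account for the whole apparent fundamental. Calculate s0 − s1 + s2, where s0 is the trial, s1 is its 0.5-second moving mean, and s2 is s1 after a 2-second median filter and a Gaussian 1 second wide at half maximum.
4. Score the fundamental only, as it appears least affected by rating. Average the trials' log power spectra into L, then take L(0.1) − [L(0.067) + L(0.133)]/2.
5. Require positive scores across volunteers and above-chance phase coherence, to guard against noise. Otherwise, record "no reliable response."
6. Compare run types at every frequency, since the supporting evidence is slight and does not cover cooling. Accept only harmonics that survive without the joystick, measured in those runs.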